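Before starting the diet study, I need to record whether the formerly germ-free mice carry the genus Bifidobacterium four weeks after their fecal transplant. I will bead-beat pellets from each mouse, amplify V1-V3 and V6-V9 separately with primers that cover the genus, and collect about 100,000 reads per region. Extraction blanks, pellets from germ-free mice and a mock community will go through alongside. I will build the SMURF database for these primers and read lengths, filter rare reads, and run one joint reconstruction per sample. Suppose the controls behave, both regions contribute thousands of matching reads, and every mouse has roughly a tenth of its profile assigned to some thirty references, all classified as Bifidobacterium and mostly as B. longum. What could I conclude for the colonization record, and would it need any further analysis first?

A tenth of a profile is a large signal, so a false positive would need a substantial source. Reagent contamination matters most when there is little template, whereas pellets from colonized mice are rich in bacterial DNA. Contamination or misassigned barcodes on this scale would also show in my blanks and germ-free pellets. Could I be detecting DNA left over from the transplant? Gut contents pass through a mouse in hours, and even with coprophagy, an inoculum that never multiplied could not supply that share four weeks later.

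The thirty references deserve more thought. SMURF finds a mixture of database sequences that explains the reads across regions. When references are nearly identical over the sequenced stretches, small differences, including residual sequencing errors, can spread one organism's reads among many of them. An organism missing from the database can likewise be represented by several relatives. Thirty references could therefore reflect one strain or several, and even the B. longum label is less secure than it looks, because related species have very similar 16S sequences.

Does that ambiguity reach the genus? Every one of those references is a Bifidobacterium, so moving reads among them leaves the genus total unchanged. One mislabeled entry could not account for thirty concordant classifications, and a chimera or other artifact of one amplification would not yield thousands of matching reads in a separately amplified region. The mock community, processed with the same database and filters, gives further assurance against gross misassignment. Lysis efficiency, primer bias and 16S copy number may shift the percentage, but my record asks only about presence.

I can conclude with high confidence that every mouse carries the genus. I would enter, “Bifidobacterium detected in feces of all mice four weeks after transplant, at roughly 10% of the reconstructed 16S profile,” making no claim about species or strain numbers. Resolving those would not change the entry, so I would start the diet study without further analysis.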